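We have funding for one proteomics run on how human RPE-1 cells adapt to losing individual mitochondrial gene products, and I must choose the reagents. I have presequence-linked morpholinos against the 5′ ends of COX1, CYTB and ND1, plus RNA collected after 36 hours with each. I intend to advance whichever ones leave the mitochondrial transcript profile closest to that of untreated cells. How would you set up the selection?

A correctly working morpholino can change its own target's abundance. In cultured human cells, COX1 mRNA can plunge soon after its translation is blocked, although the oligo cuts nothing. Your ranking could thus eliminate an effective reagent and reward an inactive one.

Select first on protein labeling under emetine, keeping oligos that specifically suppress synthesis of their intended product. Next, compute 2^(−ΔΔCt) for every target against a nuclear reference and several untargeted mitochondrial RNAs. Do not penalize loss confined to the target, or require it, because transcripts behave differently. Investigate broad RNA loss at 36 hours or reduced mitochondrial DNA.

Carry an internal-site COX1 morpholino into the proteomics after verifying that it preserves synthesis and RNA. Avoid screening in isolated mitochondria, which miss the depletion.

If COX1 RNA falls, describe that condition as losing both message and synthesis. The translation block is only the presumed cause. Ribosome inhibitors yield lower, higher or unaltered COX1 mRNA across labs, and the disagreement is unexplained, so confirm the response in RPE-1 before committing your budget.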